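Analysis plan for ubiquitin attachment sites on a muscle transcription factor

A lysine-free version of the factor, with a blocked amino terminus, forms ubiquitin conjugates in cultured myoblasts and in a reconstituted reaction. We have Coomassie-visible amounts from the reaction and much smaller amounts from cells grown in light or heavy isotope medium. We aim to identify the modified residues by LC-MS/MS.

We will use in-gel digestion, because abundant cysteine and serine conjugates can retain identifiable diglycine even after boiling. Routine reduction and lysine-only searching would miss such sites. Evidence for survival is limited, so we will verify it.

1. We will charge wild-type E2 and its active-site cysteine-to-serine mutant with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C and pH 7.5, including no-ATP controls.

2. We will exclude thiol reductants, which cleave thioesters, and iodoacetamide, whose double adduct imitates diglycine. Heat can remove ester-linked ubiquitin, so cellular material will be denatured in SDS at room temperature. Boiled and unboiled standards will be compared on a gel.

3. All excised bands will be digested overnight with trypsin in 50 mM ammonium bicarbonate and extracted with 50% acetonitrile and 5% formic acid.

4. Searches will allow 114.0429 Da on lysine, cysteine, serine and threonine. For unmodified mass M, we will target m/z = (M + 114.0429 + 1.00728z)/z, including charges three and four. Assignments require accurate precursors, site-distinguishing fragments and absence from uncharged controls.

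5. Failed standards will trigger troubleshooting. If only the factor fails, alkaline loss remains possible, and we will try Arg-C Ultra and Lys-C for three hours at pH 5 and 37 °C. Diglycine recovery there is untested, so standards will receive both digests. We will also consider dispersed low occupancy, poorly detected peptides, additional modifications and other linkages.

6. If necessary, we will digest light conjugates and heavy unmodified factor separately, then mix them. Subtracting the protein's median from each peptide's log2 light-to-heavy ratio gives r, and 1 − 2^r estimates the fraction missing. We will replicate this and test whether candidate mutations restore the ratio. Depletion indicates only a region and may reflect blocked cleavage.

We will neither infer occupancy from diglycine signal strength nor report undetected sites as absent.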